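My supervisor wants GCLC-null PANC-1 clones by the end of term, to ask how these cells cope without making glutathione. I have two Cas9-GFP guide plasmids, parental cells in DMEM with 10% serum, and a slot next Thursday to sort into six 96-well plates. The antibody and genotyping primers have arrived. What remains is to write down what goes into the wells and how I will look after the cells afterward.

What will kill a lone knockout cell? Mostly apoptosis, in pancreatic cancer lines, despite the link between glutathione and GPX4. Filling the wells with ferroptosis protection would therefore address the wrong death. Nor can I trust glutathione ethyl ester to replace what is missing, since even millimolar amounts can leave the pool empty.

First comes the part that matters most. For 100 mL of medium, I'll dissolve 92 mg of plain reduced glutathione in water that day and add 182 µL of 55 mM β-mercaptoethanol, giving 3 mM and 100 µM. Glutathione on its own would look fine on day four and leave me with nearly empty plates at two weeks.

Second, I'll sort into this medium and never take the stocks off it. I'll also begin at transfection and feed every two or three days, although neither precaution has been tested. The unsorted cells may look well regardless, thanks to wild-type neighbors.

Third, I'll wait for the stragglers. True knockouts clone poorly even with support, so picking only big colonies could discard them.

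Fourth, candidates get sequencing and a GCLC blot. Depleted intracellular glutathione is expected and won't mean that the medium has failed.

Fifth, because findings differ between labs, I'll run a 96-hour withdrawal on our PANC-1 clones. The arms are unsupplemented medium, the full recipe, vitamin E at 10 µM and Q-VD-OPh at 20 µM, plus a ferroptosis-positive control. I'll measure viability and BODIPY C11 oxidation. The recipe should protect fully, the caspase inhibitor partly and vitamin E not at all. Should peroxides climb and vitamin E help, ferroptosis protection goes in too.

Finally, the doses may not be optimal, and β-mercaptoethanol alone is an open question. Before changing anything, I'll plate 2,000 knockouts per 60 mm dish and compare colonies against the full recipe on days 10 and 17.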